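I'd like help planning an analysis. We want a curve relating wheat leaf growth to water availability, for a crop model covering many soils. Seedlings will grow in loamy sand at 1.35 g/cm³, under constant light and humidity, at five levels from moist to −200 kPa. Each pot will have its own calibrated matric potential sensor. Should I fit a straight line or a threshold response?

Larger plants drying their pots sooner would ordinarily be the worry, but individual sensors will tell you what each experiences.

The harder issue is that you'll export a relationship from a material in which your predictor is tied to another variable. A fitted coefficient absorbs the effect of whatever moves alongside it, and then fails wherever the two are linked differently.

For you, soil strength rises as matric potential falls. Either curve could fit beautifully while exaggerating the effect of water, and so overpredict stunting in soils that stay soft.

Your soil, loose as it is, can go from about 0.3 to 1 MPa across those levels. At 0.75 MPa, wheat with ample water loses tillers and roughly a tenth to a fifth of its leaf length. Your slope, like a cultivar ranking from such pots, may mainly express sensitivity to root impedance.

Calibrate penetrometer resistance against water content and matric potential, but don't just add it to the regression, because the predictors will be too closely correlated. Vary it independently, using sand columns standing in nutrient solution, at about 0.2 MPa unloaded and 0.75 MPa under 17 kg on a 14 cm disc. Compare the proportional leaf reduction with that in pots of similar resistance before choosing a curve. If they match, give the model a soil strength term, or label the curve as a drying response for this soil only.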